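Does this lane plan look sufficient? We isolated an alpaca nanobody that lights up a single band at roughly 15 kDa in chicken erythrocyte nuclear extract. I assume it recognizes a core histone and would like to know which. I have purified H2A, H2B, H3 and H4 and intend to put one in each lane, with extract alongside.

One western band can contain several histones, and partners can apparently reassociate there once SDS is removed. A nanobody requiring H2A–H2B could therefore leave all four purified lanes blank.

Add H2A plus H2B, H3 plus H4, and all four to that first gel. Use 0.5–1 µg per histone, identical alone and mixed, under your original running and transfer conditions. If only a pair reacts, confirm by overlay (blot one member, add its partner or buffer, wash, probe) and by ELISA comparing assembled complexes with their subunits.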